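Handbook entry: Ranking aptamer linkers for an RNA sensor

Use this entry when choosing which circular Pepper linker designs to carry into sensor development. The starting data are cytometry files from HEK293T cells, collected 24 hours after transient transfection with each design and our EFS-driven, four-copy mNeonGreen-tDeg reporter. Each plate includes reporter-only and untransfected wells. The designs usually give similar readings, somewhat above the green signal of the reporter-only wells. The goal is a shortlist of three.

A hasty ranking could call good and mediocre linkers equivalent. EFS can apparently supply reporter faster than cells degrade it, so background swamps the differences between designs.

1. Compare reporter-only wells with untransfected wells. The reporter should be nearly dark, and a clear glow means the ranking should wait.
2. Verify the construct and reclone it under UbC and miniCMV. Expect roughly tenfold activation from UbC against twofold from EFS. MiniCMV is also dark but gives less signal.
3. Test each promoter with and without one reference Pepper, keeping aptamer expression comparable so that only reporter supply changes.
4. Divide mean fluorescence with Pepper by mean fluorescence without it. Record any autofluorescence subtraction, which raises this ratio.
5. Adopt the highest ratio that comes with a nearly dark control and usable signal. The promoter ranking rests on limited evidence, so use your actual readout time.
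6. Rerun all linkers with that reporter and shortlist the three with the highest reproducible activation, since background now hides less of their effect.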